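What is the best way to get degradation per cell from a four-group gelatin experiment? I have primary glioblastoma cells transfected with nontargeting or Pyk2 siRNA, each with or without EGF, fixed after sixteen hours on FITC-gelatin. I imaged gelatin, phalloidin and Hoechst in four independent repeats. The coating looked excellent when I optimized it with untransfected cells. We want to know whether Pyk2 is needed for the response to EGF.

A quick threshold could tell you that knockdown has no effect, or increases degradation, when it actually inhibits it. Pyk2-depleted cells can rip up gelatin that holds under controls, and those holes are dark too. Real digestion may cover well under one percent of a field per cell, so one modest tear can rival the whole signal. If tearing varies with EGF, your interaction is distorted as well. The first three steps matter most.

1. Open raw gelatin beside phalloidin for all four groups before any flattening.
2. Write down scoring rules and apply them blind. Dark dots or patches without bright rims, often near actin puncta, suggest digestion. Sharp gaps against bright, wrinkled gelatin suggest tearing, particularly near strong stress fibers. A gap outside a cell is not automatically a digestion trail.
3. Draw around tears and folds, and remove them from both the background estimate and the degradation mask. A size filter is unreliable because digested spots merge.
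4. Set a single threshold from intact coating and obvious digestion. For each coverslip, divide degraded area by nuclei, taking both from the same usable regions.
5. Also give the percentage of cells with actin puncta over degraded spots. This can stay steady while area changes considerably.
6. Report torn area and the fraction of cells excluded per group. Exclusion may discard the most affected cells, so compare results with and without it across your repeats. Call a group unquantifiable if you cannot separate tears from digestion.

The evidence for tearing is qualitative, and these rules have not been validated. You can check them by repeating with the metalloprotease inhibitor GM6001, which should largely remove digestion while tears remain. Cortactin or Tks5 staining helps confirm invadopodia. If tearing dominates, try shorter incubation or stronger crosslinking in all groups. If no group shows folds or tears, ordinary thresholding is enough.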